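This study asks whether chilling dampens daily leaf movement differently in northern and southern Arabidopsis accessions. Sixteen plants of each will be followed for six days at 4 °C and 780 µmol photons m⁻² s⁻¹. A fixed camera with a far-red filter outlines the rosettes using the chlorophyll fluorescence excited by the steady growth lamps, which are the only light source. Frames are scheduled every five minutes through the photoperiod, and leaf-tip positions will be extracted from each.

Retain the five-minute schedule and analyse every frame. Intervals of an hour or more are advisable when plants in cold, bright light receive saturating pulses for days, because frequent pulsing can inhibit them. This camera only collects light that the leaves already emit, with no pulses or dark interruptions, so its frame rate adds no stress.

For each plant and day, calculate movement amplitude as the range of leaf-tip position after removing the growth trend. Compare accessions using a mixed model with accession, day and their interaction as fixed effects and plant as a random effect.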